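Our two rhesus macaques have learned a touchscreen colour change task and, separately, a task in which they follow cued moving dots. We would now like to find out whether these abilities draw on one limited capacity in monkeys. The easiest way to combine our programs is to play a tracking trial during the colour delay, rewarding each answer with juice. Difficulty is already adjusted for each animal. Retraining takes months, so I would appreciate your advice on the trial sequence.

Give both tasks the same beginning and end. Cue the dots while the colours are showing, present both probes together after the motion, and only then signal which single, randomly selected judgement earns juice. Measure each task alone with matching displays.

Inserting tracking into the delay invites the animal to protect it at memory's expense. Tracking may then seem to have separate capacity, even with adjusted difficulty and no earlier response.

This advice rests on limited human data, so check both costs in each monkey. They may include competition during encoding.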